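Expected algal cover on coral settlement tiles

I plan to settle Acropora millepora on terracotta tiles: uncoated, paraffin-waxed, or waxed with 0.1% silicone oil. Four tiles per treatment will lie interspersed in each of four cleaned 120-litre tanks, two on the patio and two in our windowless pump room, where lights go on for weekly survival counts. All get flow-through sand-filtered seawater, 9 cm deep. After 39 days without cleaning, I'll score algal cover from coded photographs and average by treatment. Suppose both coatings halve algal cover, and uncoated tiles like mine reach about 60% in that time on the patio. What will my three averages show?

Your 60% figure comes from tiles in daylight, but half of your tiles will sit in a room that is dark except during weekly counts. Sand-filtered seawater will bring in some algal cells and nutrients, yet brief room lighting cannot support appreciable growth. Those tiles may acquire bacterial film and silt, which you should avoid scoring as algae, but their algal cover should stay near zero whatever the coating. Ordinary differences between tanks are handled by having every treatment in each. This difference is much larger, because it removes algal growth from half the experiment.

The coatings also do more than deter attachment. Wax seals pores and changes the tile's sheen, and a little silicone oil could migrate to neighbouring tiles. At 0.1% of the wax in flowing seawater, however, transfer should be negligible, and glare is manageable by photographing tiles submerged under the same lighting. Neither approaches the effect of darkness.

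On the patio, expect about 60% cover on uncoated tiles and 30% on each coated type, against roughly zero for all three in the pump room. With eight tiles per treatment in each location, your averages will be about 30% for uncoated, 15% for wax and 15% for wax with silicone oil. The halving survives, but the absolute cover and treatment gaps are half the patio values and describe neither location. Move all four tanks to the patio or give the indoor pair comparable daily lighting. Otherwise, report the locations separately and treat the patio tanks as your antifouling test.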